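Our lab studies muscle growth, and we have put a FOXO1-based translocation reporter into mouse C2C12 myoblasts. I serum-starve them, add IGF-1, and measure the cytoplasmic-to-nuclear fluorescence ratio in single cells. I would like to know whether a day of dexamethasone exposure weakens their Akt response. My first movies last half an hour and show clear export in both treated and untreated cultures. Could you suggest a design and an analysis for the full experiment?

Record for six hours, and compare your cultures only during a period in which two Akt inhibitors suppress the reporter's response. In starved MCF10A cells given EGF plus insulin, this type of reporter takes about an hour to become Akt-specific, probably because other kinases add to early export. If myoblasts behave similarly, half-hour movies could hide a real loss of Akt activity, even after baseline subtraction. That timing cannot be assumed for C2C12 cells and IGF-1, so establish your own boundary.

1. For both dexamethasone-treated and control cultures, include unstimulated cells and cells given IGF-1 after vehicle, MK2206 or ipatasertib. Use the smallest doses that fully block Akt, judged by PRAS40 phosphorylation.

2. Collect an hour of baseline before adding IGF-1, and track each cell's ratio, R. When a cell divides, cut its trace about 75 minutes before the sharp mitotic drop, which comes from its changing shape.

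3. Using population median changes from baseline, plot the share of the response that survives each drug: f(t) = ΔR_inhibitor(t) / ΔR_vehicle(t). An early hump that gives way to a low trace is not by itself a sign of drug failure.

4. Find when f settles near zero for both drugs in both cultures, and start a shared window there. Pencil in 90-360 minutes until you have these curves. If f never settles, you cannot attribute the whole signal to Akt.

5. Score each cell as its median R in that window minus its baseline median, then compare conditions across independent experiments.

6. Verify that inhibited cells score around or below unstimulated ones, and that inhibitor added to an established plateau pulls R down.

7. Look for saturation, since a strong stimulus can compress differences for hours. If traces pile up at the top of the range, use less IGF-1 or film longer.

To learn whether dexamethasone affects the opening minutes, blot early lysates for phosphorylated Akt or PRAS40.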